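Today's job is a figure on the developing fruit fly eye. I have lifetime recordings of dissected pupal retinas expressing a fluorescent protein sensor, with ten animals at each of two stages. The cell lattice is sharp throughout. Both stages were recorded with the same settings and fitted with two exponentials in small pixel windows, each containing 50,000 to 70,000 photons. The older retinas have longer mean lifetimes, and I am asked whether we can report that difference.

A longer lifetime in a cell mosaic makes me ask how it was calculated. When photons are scarce, moving from window fits to one fit per cell can lengthen the estimate by itself, perhaps by recovering a poorly sampled tail. That could pass for an age effect if the stages were processed differently.

Here even the weakest window has 50,000 photons, and both stages went through the same analysis. I have neither starved histograms nor a change of method, so I can read the difference in the ordinary way.

I will keep the fits, take τm = a₁τ₁ + a₂τ₂ using fractional amplitudes, and reduce each animal to one average. The figure will show ten points per stage and the estimated difference with its uncertainty.

Reports of the fitting offset are mixed, and a reader can check any particular setup by refitting one field cell by cell. Nothing here calls for rebuilding the analysis. After normal residual checks, I will report the longer sensor lifetime at the later stage.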